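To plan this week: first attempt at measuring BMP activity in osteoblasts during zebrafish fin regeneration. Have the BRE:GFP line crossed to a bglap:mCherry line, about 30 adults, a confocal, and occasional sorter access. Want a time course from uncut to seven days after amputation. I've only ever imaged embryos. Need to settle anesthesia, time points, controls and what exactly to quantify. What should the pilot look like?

I'll follow six fish repeatedly, imaging uncut and at 1, 2, 3, 5 and 7 days, after practicing on two spares.

1. For anesthesia, I'll start with buffered tricaine at 160 mg/L, lay the fish in a glass-bottom dish under wet tissue, and flatten the fin. I'll aim for under five minutes, watch gill movement, and recover it in system water. Longer sessions need intubation and protocol approval.
2. I'll remove half the caudal fin and house fish individually at 28°C.
3. Controls will be three uncut fish imaged alongside, single-color fish for bleed-through, and a nontransgenic for autofluorescence. Three more amputees get DMH1, starting around 5 µM, from days 3 to 5, and three get DMSO. GFP lingers, so any drop will lag.
4. I'll take 10x or 20x stacks of the second and third rays from each edge, fixing settings on a day 3 practice fish to avoid saturation.
5. I'll measure background-subtracted GFP within the mCherry mask against distance from the cut, plus regenerate length, averaging rays per fish.

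The catch is that bglap falls as osteoblasts dedifferentiate and returns late, so I'll miss early osteoblasts and shouldn't normalize to mCherry. Four extra fish will provide day 3 sections for Zns5, GFP and pSmad1/5/9. The sorter can wait until I need qPCR validation.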